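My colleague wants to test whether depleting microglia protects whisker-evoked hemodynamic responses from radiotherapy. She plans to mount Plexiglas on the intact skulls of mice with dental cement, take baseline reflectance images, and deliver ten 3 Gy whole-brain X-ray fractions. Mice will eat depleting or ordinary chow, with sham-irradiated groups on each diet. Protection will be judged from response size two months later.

My review would question the order. Windows like hers can lose optical quality under X-rays, although support for this is anecdotal and no cause has been confirmed. Such a loss could resemble a blunted vascular response and obscure any protection. Her sham windows, being unexposed, offer no correction.

Should she need pretreatment images, she must first establish that irradiated windows stay as clear as sham ones throughout follow-up. Group comparisons answer this question, however, so I recommend implanting after irradiation, with randomized, age-matched shams on both diets and clarity checked at every session.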